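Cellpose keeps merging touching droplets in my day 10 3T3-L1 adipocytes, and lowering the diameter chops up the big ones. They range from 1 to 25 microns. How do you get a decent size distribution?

I'd segment each image twice and combine the results, because one diameter setting rarely covers a 25-fold range.

1. Check that you can see the boundaries yourself. Maximum projections and saturated pixels both fuse neighbours, so use unsaturated confocal slices at about 0.2 microns per pixel. If BODIPY borders remain unclear, perilipin 1 staining outlines them.

2. Run Cellpose with diameters equivalent to roughly 3 and 15 microns, converted to pixels. Add a middle pass only if medium droplets go missing. Raising the cell probability threshold from 0 to about 1 can help separation, but also shrinks masks.

3. Keep large-pass objects above about 8 microns with circularity over roughly 0.85, which rejects most merged pairs. Then add small-pass objects whose centres fall outside those masks, which discards the fragments of big droplets.

4. Split remaining dumbbells with a distance-transform watershed.

5. Compare against a few hand-annotated crops, adjust the cutoffs, and freeze the settings across conditions. A dip or spike at 8 microns suggests that the merge is losing or duplicating droplets.

If merging persists, correct 10 to 20 crowded crops in the Cellpose GUI and fine-tune a model. Cellpose-SAM is also worth trying if you're on an older version, since it is much less sensitive to diameter.

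For true sizes, collect stacks at about 0.5 micron steps, link masks across slices, and take each droplet's equivalent diameter at its widest plane. A single slice cuts many droplets off-centre and oversamples the large ones. Exclude objects touching the image edge or under five pixels across.

Plot both number-weighted and volume-weighted distributions on a log diameter axis, since tiny droplets dominate the count while a few giants hold most of the lipid. Aim for about 50 cells per condition in each of three differentiations, and treat the differentiation as your replicate.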